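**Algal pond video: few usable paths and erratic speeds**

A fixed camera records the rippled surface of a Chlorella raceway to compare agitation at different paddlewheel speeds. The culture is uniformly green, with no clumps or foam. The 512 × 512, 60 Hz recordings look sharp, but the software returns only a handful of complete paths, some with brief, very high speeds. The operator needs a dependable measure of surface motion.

**Likely cause:** The KLT point tracker is confusing similar, changing ripples. This can happen at the standard 31-pixel window, and reducing it invites more mismatches. Separately, a tight forward-backward check removes valid paths on a deforming surface.

**Remedy:** Widen the window to about 129 × 129 pixels so that each match rests on many ripples. Cut the pyramid from three levels to one so that faraway lookalikes are out of reach. Then raise the forward-backward limit to about 8 pixels, because 0.25 can eliminate most paths. Expect slower processing.

If paths remain scarce, start minimum-eigenvalue features midway through many intervals and follow them 32 frames each way.

**Verification:** Support for these values is only qualitative. Replay a short recording with paths drawn on it at window sizes of 31, 65 and 129, noting speed spikes and the share retained. Stay at 129 unless a smaller size is equally clean. Restore a pyramid level only if the points lag behind real movement.

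**Limits:** Fine motion is smoothed out, and ripple speed need not equal culture flow speed.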